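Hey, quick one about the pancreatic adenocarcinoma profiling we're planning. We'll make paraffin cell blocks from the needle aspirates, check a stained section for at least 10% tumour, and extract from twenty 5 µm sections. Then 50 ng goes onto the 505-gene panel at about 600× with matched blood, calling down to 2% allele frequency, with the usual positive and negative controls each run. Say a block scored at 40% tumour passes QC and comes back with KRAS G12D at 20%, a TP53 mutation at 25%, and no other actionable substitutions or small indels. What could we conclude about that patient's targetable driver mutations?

The first concern is whether normal cells could have diluted a driver below detection. At 40% tumour, a clonal heterozygous mutation in a diploid region should appear at 20%, exactly as KRAS does. TP53 at 25% fits loss of the other allele at the same purity. Another clonal mutation would give roughly 120 supporting reads at 600×, ten times the calling threshold, so dilution is not a credible explanation for its absence.

A needle also samples only part of the tumour. However, the main pancreatic drivers arise early and are generally shared throughout it, and the 2% threshold reaches heterozygous variants in roughly a tenth of the sampled tumour cells. A resection might reveal a regional subclone, but this would be unlikely to guide treatment.

The reasonable conclusion is that this is a KRAS G12D-driven, TP53-mutant cancer with no other clonal actionable substitution or small indel in the covered regions, and a surgical sample would very probably agree. G12D is relevant to G12D-directed or pan-RAS therapy trials, but not to G12C inhibitors. Fusions, copy-number changes and germline BRCA1, BRCA2 or PALB2 status need their own readouts, although an alternative fusion driver is unlikely alongside mutant KRAS.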